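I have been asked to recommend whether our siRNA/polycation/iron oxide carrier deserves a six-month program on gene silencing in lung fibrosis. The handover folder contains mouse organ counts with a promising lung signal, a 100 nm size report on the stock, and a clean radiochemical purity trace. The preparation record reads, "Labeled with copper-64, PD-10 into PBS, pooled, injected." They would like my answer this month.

My recommendation hangs on what those mice actually received, and nobody sized it. Desalting could have made micron-scale clumps that simply stuck in lung capillaries. The purity trace would look equally clean.

I will repeat the preparation with cold copper, measuring size after labeling, after the column and after a sterile 0.22 µm PVDF filter. Provided the main population stays near 100 nm, I should keep around four fifths. A big aggregate peak won't put me off, since light scattering exaggerates large particles. I want one final population, polydispersity below about 0.3, and free siRNA on a gel only with heparin. I will check recovery too, as formulations may differ.

Then I need fresh organ counts using filtered material. I will assay that filtrate's activity and concentration against our particle standards, and inject dose per kilogram × body mass ÷ concentration, within our volume limit.

I cannot assume the lung signal will drop, because that benefit is only inferred. My recommendation will wait for the repeat.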